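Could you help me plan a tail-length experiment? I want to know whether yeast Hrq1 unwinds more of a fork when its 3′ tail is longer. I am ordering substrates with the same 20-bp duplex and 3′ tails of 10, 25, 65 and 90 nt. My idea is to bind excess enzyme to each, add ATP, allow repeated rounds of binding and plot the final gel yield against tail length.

Make that two curves, one for each order of addition. With 25- and 65-nt 3′ tails on this duplex, Hrq1 gives a higher plateau when it is preincubated with ATP and the DNA comes last. Think in terms of twofold, enough to make a good substrate look mediocre. Your 10- and 90-nt forks lie outside the range where this is established, so measure their response directly.

1. Use a single enzyme preparation for all eight conditions.
2. For the first curve, give Hrq1 5 min at 37 °C with ATP and MgCl2, then add each fork.
3. For the second, give it the same time and temperature with each fork and MgCl2, then add ATP.
4. Bring every reaction to 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM DNA, and sample until the product stops rising.

If the forks rank differently on the two curves, the apparent tail preference depends partly on your setup. Show both, labelled by order, and call a fork a poor substrate only if its yield stays low both ways.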